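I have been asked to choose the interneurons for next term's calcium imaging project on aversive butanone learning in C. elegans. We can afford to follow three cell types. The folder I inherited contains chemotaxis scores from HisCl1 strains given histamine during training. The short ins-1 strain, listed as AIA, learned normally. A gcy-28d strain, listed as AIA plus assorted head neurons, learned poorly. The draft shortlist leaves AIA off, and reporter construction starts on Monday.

Before I approve this list, I need a better reason to drop AIA. A narrowly expressed silencer can leave behavior intact if other neurons cover for the silenced cell. The gcy-28d animals give me a defect to work with, so I should ask whether sparing AIA in them brings learning back.

1. I will score how often each neuron shows GFP in our gcy-28d::HisCl1::SL2::GFP strain. Transgenes with this promoter vary greatly, and I need dependable AIA expression along with the extra cells.

2. I will repeat the behavior with food-deprived animals in four buffers: plain, 1 mM butanone, 10 mM histamine, and both. After 90 minutes they get three washes and a chemotaxis assay without histamine. I am looking for an odor-by-histamine interaction in a two-way ANOVA, with normal learning off the drug and normal attraction after the drug alone.

3. The deciding step is to knock down HisCl1 in AIA within that strain. I will inject equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter. A parallel pair under unc-4 will test AVF. Recovery of learning on histamine implicates whichever cell was spared.

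4. I will aim the same promoters at GFP to confirm that knockdown stays local, since double-stranded RNA can travel. Faint ASI labeling will be hard to assess, and ins-1 might act there too.

5. I will compare restricted drivers singly and together, setting aside any combination that learns badly without histamine.

6. I will use gcy-28d::unc-103(gf) as a chronic cross-check, scoring its expression separately. It cannot tell me when activity matters.

If sparing AIA restores learning, AIA gets an imaging slot as one member of the circuit. That would neither identify its partners nor exclude weak silencing in the short ins-1 strain. For Monday, I will mark AIA as unresolved and hold one slot open.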